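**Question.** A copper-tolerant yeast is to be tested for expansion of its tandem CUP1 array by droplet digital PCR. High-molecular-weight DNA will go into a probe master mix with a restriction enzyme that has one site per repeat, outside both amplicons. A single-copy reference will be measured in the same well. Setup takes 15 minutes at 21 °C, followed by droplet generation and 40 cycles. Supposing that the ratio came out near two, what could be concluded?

**Model answer.** Unequal DNA loading is the obvious concern, but the reference shares the well, so loading cancels.

More important is that the count relies on objects being separated beforehand, under conditions chosen for convenience. Any method that counts independent pieces scores a joined group as one, so incomplete separation resembles scarcity.

The groups here are CUP1 arrays, and separation depends on an enzyme working in cool PCR mix. A long array broken into a few pieces could give the same ratio as a short one fully cut. Expansion might therefore be wrongly rejected, and two is only a lower bound.

Even recommended enzymes can fail in this way. For unknown reasons, HindIII-HF and BamHI-HF barely cut in QX200 EvaGreen Supermix at room temperature, although they work at 37 °C. For a probe mix this is only a suspicion, which calls for testing the exact combination. Incubate about 140 ng of DNA with 5.5 U of enzyme in 22 µL of 1× mix for 15 minutes at each temperature. Compare these on a gel with uncut DNA and a conventional digest, and adopt a condition that reproduces the digest's smear. Since a smear cannot prove that every repeat was freed, accept the ratio only if separately predigested DNA agrees.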